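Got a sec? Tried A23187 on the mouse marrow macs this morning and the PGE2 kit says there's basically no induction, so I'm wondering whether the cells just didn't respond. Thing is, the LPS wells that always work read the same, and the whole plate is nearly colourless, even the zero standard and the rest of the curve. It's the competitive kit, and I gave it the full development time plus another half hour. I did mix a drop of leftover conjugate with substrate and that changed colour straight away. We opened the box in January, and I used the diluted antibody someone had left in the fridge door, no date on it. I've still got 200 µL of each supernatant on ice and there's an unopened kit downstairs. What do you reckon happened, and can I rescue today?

I reckon the old diluted antibody was dead, and yes, you can probably rescue today. In a competitive assay the zero standard should be among the darkest wells, so this plate tells you nothing about your cells. Your drop test shows that the enzyme and substrate work, which suggests the conjugate was never captured. Less likely, a reagent was left out, the wash buffer was wrong or the conjugate's PGE2 portion has degraded.

The unopened kit covers all of these:

- Use only its components, with fresh buffers and standards, and bring them to room temperature.
- Include blank, nonspecific binding and zero standard wells, and make the curve in your sample medium or buffer.
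- Budget your 200 µL, as wells typically take 50 to 100 µL. Run duplicates at two dilutions, perhaps 1:2 and 1:20 for ionophore and vehicle, and 1:10 and 1:100 for LPS.
- Keep the samples on ice if you're starting now, and freeze the remainder at −80 °C. If the kit incubates overnight, set it up today and read tomorrow.

Two spare zero wells with the old antibody will confirm the culprit. If the new curve and LPS wells work but ionophore still gives little, that may be real, since unprimed marrow macrophages make little PGE2. In that case, prime with 100 ng/mL LPS for four hours next time. Brief ionophore can be weak even in polarised marrow macrophages, where 1% sterile-filtered Staphylococcus aureus-conditioned medium for 3 hours may work better. That varies between labs, so compare the two before switching.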